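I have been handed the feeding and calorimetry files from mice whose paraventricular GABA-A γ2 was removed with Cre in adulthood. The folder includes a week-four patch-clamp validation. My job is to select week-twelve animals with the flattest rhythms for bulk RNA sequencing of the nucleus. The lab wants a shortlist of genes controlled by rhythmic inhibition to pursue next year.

What will be left in those tissue punches? This deletion can pass as disinhibition at week four, then kill neurons by weeks eight to twelve. Choosing the flattest rhythms might select the worst lesions, and my shortlist would describe missing neurons and reactive glia. Death is not well quantified, so I need our own cleaved caspase-3 staining and reporter-independent neuron counts at four, eight and twelve weeks. For rhythm-dependent genes, I should sequence adults in which Cre swaps native γ2 for a constitutive copy, after confirming constant, near-normal protein and survival until collection.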